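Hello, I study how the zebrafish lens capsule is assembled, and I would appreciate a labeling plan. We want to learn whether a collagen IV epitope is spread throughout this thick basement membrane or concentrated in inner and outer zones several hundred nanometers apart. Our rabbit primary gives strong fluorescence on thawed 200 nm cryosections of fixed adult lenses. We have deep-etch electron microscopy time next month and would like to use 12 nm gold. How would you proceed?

Build the experiment around three layers: your primary, unconjugated goat anti-rabbit IgG as a bridge, and 12 nm gold anti-goat IgG. In matrix as dense as the capsule, gold applied straight after the primary may be too sparse to reveal any zones, however good the fluorescence. The conjugate's bulk probably keeps it out, while free IgG may reach buried primaries and provide more numerous, more accessible attachment points.

Work at room temperature except where noted.

1. Refix mounted sections for 20 minutes in 4% paraformaldehyde. Wash, then quench in PBS containing 50 mM glycine.
2. Block at 4°C overnight with 2% BSA in PBS. Choose IgG-free BSA and avoid goat serum, because the conjugate binds goat IgG and can recognize bovine IgG.
3. Incubate with primary in blocking buffer at 4°C overnight, followed by three PBS washes of 20 minutes each.
4. Add the bridge, then repeat those washes. As a first guess, use the concentration of your fluorescent secondary for two to three hours.
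5. Incubate for two hours with gold diluted about 1:15 in blocking buffer.
6. Give three PBS washes of 10 minutes each, fix with 2% glutaraldehyde, and continue to deep etching.

Adjust the bridge concentration by comparing particles per length of capsule with sections that omit the primary or the bridge. Label an exposed surface antigen as well, to help separate bad reagents from poor access. The gain is documented only qualitatively, for one kidney matrix protein, so test it against a section given primary and anti-rabbit gold alone. If possible, check the pattern by super-resolution fluorescence on matching sections.

The bridge may place particles up to roughly 10–15 nm farther from the epitope. That is a small price for your zones, but do not interpret separations of 10–20 nm. Nor will it reveal epitopes your primary cannot bind.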